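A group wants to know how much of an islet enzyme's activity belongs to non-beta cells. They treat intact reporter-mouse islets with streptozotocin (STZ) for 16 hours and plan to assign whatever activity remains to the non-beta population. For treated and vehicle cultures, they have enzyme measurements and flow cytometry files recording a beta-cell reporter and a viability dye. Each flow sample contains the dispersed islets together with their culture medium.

Let B and N be the living beta and non-beta numbers in vehicle, and let b and n be their relative survivals. Treatment leaves bB and nN alive. If activity comes from living cells and is unchanged per cell, the remainder is bE(beta) + nE(non-beta), where E denotes each population's vehicle activity. This equals the desired quantity when b is near zero and n is near one.

GLUT2-mediated uptake cannot guarantee that condition. Around 1 mM, STZ can spare non-beta cells, but at 1.5 mM expect both survivals to approach zero, making the non-beta contribution look falsely negligible.

To obtain n, let T count all recovered cells, including dead ones but excluding debris. With equal recovery, checked using beads, T cancels:

n = (nN/T) / (N/T) = treated living non-beta fraction / vehicle living non-beta fraction.

The same reasoning gives b. Dead cells lose the reporter, so they enter only T.

Evidence for the window is thin, so test 0.5, 1.0 and 1.5 mM. Choose a dose with n near one, and account for surviving beta cells before assigning activity.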